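One dye on the wrong end of a Cas13 guide RNA can wipe out RNA labelling in zebrafish embryos. That end is the one that the protein must recognise, and the dye probably upsets its folding or recognition.

I also read that a large tag on the A2A receptor's cytoplasmic tail blunts its response to stimulation, probably by crowding out its G protein, while antagonist binding looks fine. Both additions interfere with their carrier's job.

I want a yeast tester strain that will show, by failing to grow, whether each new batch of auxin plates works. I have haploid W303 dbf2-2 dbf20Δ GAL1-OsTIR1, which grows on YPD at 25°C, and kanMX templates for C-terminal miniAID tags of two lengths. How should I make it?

I need an appendage to be harmless until triggered, but its bulk is there all the time. My degron is the dye or tag, and its carrier is a damaged essential kinase without its backup. It would probably remove the last margin of activity, leaving me no true tester, only misleading survivors.

Indeed, one or three C-terminal repeats kill dbf2-2 dbf20Δ cells without auxin or galactose, so the short template won't save me. Switching ends, as in my reading, is untested. I'll introduce the dominant downstream bypass CDC14-TAB6-1 first, then add 3×miniAID, selecting with G418 at 25°C. That strain is viable and still stops on galactose plus auxin. I'll test batches at 30°C, always beside a galactose plate without auxin.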